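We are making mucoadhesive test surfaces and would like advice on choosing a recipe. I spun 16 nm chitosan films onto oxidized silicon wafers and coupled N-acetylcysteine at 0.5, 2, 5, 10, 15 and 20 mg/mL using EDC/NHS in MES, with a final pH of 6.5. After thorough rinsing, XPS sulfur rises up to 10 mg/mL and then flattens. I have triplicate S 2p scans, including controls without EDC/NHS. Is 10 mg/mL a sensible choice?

Yes, provided the usual peak assignment supports it. Rising sulfur can mislead when an ultrathin adsorbed film sits on gold, where excess thiol can apparently bind the metal and dislodge the polymer. Your films sit on silicon oxide, which has no comparable affinity for thiols. That competition is absent, so you can choose by sulfur loading in the ordinary way.

Fit each S 2p scan, separating thiol and disulfide near 164 eV from oxidized sulfur and residual MES at 168–169 eV. Multiply the total sulfur percentage by the share of the area at 164 eV, and plot the mean and spread of your triplicates against concentration.

Process the controls without EDC/NHS identically. They show how much N-acetylcysteine stays behind through adsorption alone, and the excess over them is your estimate of grafting.

If that excess is the same within scatter at 10, 15 and 20 mg/mL, and lower at 5, use 10 mg/mL, since more reagent gains you nothing. Finish with a routine soak in your assay buffer to confirm that the surfaces last as long as your experiment.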